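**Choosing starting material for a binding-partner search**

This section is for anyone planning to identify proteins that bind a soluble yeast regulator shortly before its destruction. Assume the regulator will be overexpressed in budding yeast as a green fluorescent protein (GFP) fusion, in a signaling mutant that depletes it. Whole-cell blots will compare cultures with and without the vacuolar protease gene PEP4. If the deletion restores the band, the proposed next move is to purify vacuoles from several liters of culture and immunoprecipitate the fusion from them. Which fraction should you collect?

1. **Locate the fusion before scaling up.** Image the wild type and the mutant, each with and without PEP4, using 15 μM CMAC dye to show vacuoles. This step decides the preparation. In budding yeast lacking the phosphatase Sit4, loss of PEP4 produces a large gain in the overexpressed adaptor Aly2-GFP, all without vacuolar GFP buildup, because the recovered protein sits in the cytoplasm. How widely other regulators share this behavior is uncertain, but if yours does, purifying vacuoles would discard the material you want.

2. **Score cells separately.** Aly1, a relative of Aly2, recovers in only some cells of that double mutant, which blots miss. You need to know which cells would supply your sample.

3. **If vacuoles contain GFP, confirm digestion.** Blot for the protease-resistant GFP fragment near 27 kDa, including a tagged, endocytosed transporter to show that you can detect it. Compute free GFP / (free GFP + full-length fusion). Vacuolar loss should push this fraction up in the mutant, and PEP4 deletion should bring it down.

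4. **If recovery is cytoplasmic, examine production and decay.** Measure mRNA, and sample the protein over time after blocking translation with 0.1 mg/mL cycloheximide. Extra protein from increased synthesis should not be described as a pool awaiting destruction.

5. **Test any change in gel mobility.** Incubate 15 μL of lysate with 40 units of calf intestinal phosphatase for 1 hour at 37 °C, next to a mock reaction. A shift removed only by the enzyme reflects phosphorylation, which can affect which partners bind.

6. **If you find neither recovery nor vacuolar signal, try other routes.** Test the proteasome, for example, since nothing yet points to the vacuole.

7. **Collect the fraction that the evidence supports.** Purify vacuoles when you have both visible entry and Pep4-dependent cleavage. For cytoplasmic recovery, immunoprecipitate from whole-cell lysate and report the binding partners without assigning a degradation site.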